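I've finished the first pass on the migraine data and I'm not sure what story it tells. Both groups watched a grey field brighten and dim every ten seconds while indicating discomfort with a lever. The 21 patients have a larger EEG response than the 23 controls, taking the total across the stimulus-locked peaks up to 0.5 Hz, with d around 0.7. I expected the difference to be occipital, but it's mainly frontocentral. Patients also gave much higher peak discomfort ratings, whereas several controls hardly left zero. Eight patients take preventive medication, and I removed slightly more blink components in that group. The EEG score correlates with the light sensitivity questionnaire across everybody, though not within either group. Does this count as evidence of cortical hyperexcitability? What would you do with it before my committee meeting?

Not yet. My best bet is lever movement: patients moved with each cycle while several controls barely did, which would put motor activity frontocentrally. Rating such slow cycles can add harmonic peaks, inflating your total. The pooled questionnaire correlation may just restate the group difference.

Before the meeting, I would do the following:

1. Remove any brief repeating transients identically in both groups. Compare 0.1 Hz alone, provided it exceeds neighbouring bins, and report harmonics separately. A difference confined to harmonics suggests the task, though even 0.1 Hz is provisional without lever-free runs.
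2. Add lever movement as a covariate and compare movement-matched participants, remembering that movement and discomfort are entangled.
3. Test occipital channels separately, since that was your prediction.
4. Check stimulus-locked eye activity and compare results before and after blink removal, as residual blinks are the next suspect.
5. Rerun without the eight medicated patients.

Present it as a group difference of unresolved origin, and propose passive viewing with ratings afterwards, plus a lever-only control. An occipital difference without the lever would support hyperexcitability much better.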